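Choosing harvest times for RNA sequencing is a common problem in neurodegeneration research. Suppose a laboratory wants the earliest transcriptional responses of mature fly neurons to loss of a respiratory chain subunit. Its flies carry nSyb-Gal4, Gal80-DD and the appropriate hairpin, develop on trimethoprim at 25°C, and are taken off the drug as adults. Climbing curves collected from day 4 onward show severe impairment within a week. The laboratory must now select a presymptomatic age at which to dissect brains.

These flies may have no presymptomatic adult age. Repression by Gal80-DD and trimethoprim is incomplete at 25°C, so even the earliest harvest could capture the aftermath of developmental injury. Deeper sequencing cannot separate that from an initial response.

The time course must therefore be rebuilt. Knockdown and control-RNAi progeny are reared on 1 mM trimethoprim at 18°C for the roughly three weeks of development, then placed on plain food at 25°C upon eclosion. Climbing is scored on day 1 and weekly in at least five cohorts of 10–15 males per genotype. Mitochondrial defects are scored in larvae and in young and older adults, since eclosion rates and reporters can overlook leak.

If the flies start with normal climbing and little cellular damage, brains are collected on day 1 and again after reporter staining confirms induction but before climbing falls. Decline may now take weeks instead of days. Controls must undergo the same shift, because warming and antibiotic withdrawal can themselves alter transcription. The evidence for this protocol is limited and slight early damage may remain, so a pilot should precede sequencing.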